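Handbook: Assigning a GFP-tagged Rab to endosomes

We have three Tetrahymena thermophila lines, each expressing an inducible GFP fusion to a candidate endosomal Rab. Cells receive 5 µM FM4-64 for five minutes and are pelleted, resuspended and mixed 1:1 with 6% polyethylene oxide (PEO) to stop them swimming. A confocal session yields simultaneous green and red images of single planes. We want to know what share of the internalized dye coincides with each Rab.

1. Watch a pilot slide for phagosome-sized, dye-filled bodies containing smaller vesicles. These apparent multivesicular phagosomes become commoner under the coverslip, especially in PEO, and can pass for endosomes. Distinguish them from ordinary food vacuoles and posterior endosome clumps.

2. Write an exclusion rule and retire slides before affected cells become common, so all lines are judged alike. Add PEO just before mounting and image promptly, since endosomal Rabs colocalize within ten minutes.

3. **Focus through every cell in the dye channel, and capture only those with few or no such bodies.** Looking healthy in transmitted light is insufficient. Hide GFP so overlap cannot influence you.

4. Reject affected cells whole, because their other trafficking may be disturbed. Log rejections and slide age.

5. Threshold each channel separately, then divide dye intensity in shared pixels by dye intensity in its own mask. Rab-free bodies holding half the dye would halve this score.

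6. Plot scores and rejection rates against slide age, since that bias is predicted rather than measured. Report bodies present immediately in only one line as a possible phenotype.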